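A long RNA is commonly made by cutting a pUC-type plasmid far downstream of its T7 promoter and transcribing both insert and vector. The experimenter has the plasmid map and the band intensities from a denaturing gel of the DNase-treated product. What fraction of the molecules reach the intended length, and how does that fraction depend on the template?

Consider N polymerases traveling toward a template end at distance L. A pUC-type origin along the way can act as an unannotated terminator, stopping a fraction p at distance d. This produces Np short molecules and N(1 − p) complete ones.

Stain roughly follows mass, so the band intensities are proportional to Npd and N(1 − p)L. Dividing each by its length gives S and F, and therefore p = S/(S + F). Plan for about one half, but check your own gel, since the evidence does not cover every origin, orientation or reaction condition.

On a circle, the survivors meet the stop again on every lap. For plasmid length P and k completed laps, products appear at d + kP, each rung holding about 1 − p times the molecules of the last.

Complete digestion removes the laps but leaves the stop. To remove that, end the template before the origin's near edge. If L exceeds that distance, insert at least the difference ahead of the origin or use origin-free DNA. Confirm a single T7 promoter and check a pilot reaction for new stops.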